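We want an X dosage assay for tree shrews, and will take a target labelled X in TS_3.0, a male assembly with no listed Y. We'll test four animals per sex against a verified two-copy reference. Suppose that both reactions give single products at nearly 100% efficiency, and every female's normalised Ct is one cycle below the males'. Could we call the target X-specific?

Best answer: You're starting from a label in a genome that leaves out one of its donor's chromosomes, and such labels can conceal pieces of whatever was left out. TS_3.0 carries over a megabase of apparent Y inside its X. An assay specific to that sequence would count Y chromosomes while you thought it was counting X.

But that requires a target that females lack, so they would give no specific product. In your scenario they amplify a cycle earlier, which at that efficiency means twice the template. An autosomal or pseudoautosomal target would give equal values. You would have measured the 2:1 ratio at the very amplicon you care about, so call it X-specific and use the assay.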